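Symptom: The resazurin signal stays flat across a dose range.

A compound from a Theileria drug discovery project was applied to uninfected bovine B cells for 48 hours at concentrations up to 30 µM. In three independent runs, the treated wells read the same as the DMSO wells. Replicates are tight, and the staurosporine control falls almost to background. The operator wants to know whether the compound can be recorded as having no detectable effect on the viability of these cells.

A flat viability curve misleads when it comes from Theileria-transformed cells and is used to decide whether a compound affects the parasite. Those cells can keep growing for days with a much reduced parasite load, so that decision requires parasite counts. Here the cells are uninfected, and the question concerns their own viability. Resazurin is appropriate, and the usual analysis applies.

1. Subtract the mean signal of wells containing only medium and reagent from every reading.
2. Confirm that the DMSO wells lie within the linear range for your seeding density and incubation time. A saturated signal can hide a modest loss of cells.
3. Check that the final DMSO concentration is the same in all wells.
4. Read the compound with reagent in cell-free medium, to exclude fluorescence or direct reduction of the dye. Inspect the highest doses for precipitate.
5. Calculate percent viability as 100 × (corrected treated signal / corrected DMSO signal), using controls from the same plate.
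6. Confirm that the assay detects cell death. The staurosporine response already shows this.
7. Average the technical replicates within each run, then report the mean and standard deviation across the three runs. Do not fit a half-maximal concentration to a flat line.

If these checks pass, record "no detectable loss of viability in uninfected bovine B cells at up to 30 µM for 48 hours." The concentration that halves viability can be listed as greater than 30 µM. If the top doses precipitated, give the highest soluble dose as the limit.

The statement applies to this cell type and exposure time. Within those limits, the flat curve is a valid result, and no further assay is needed to report it.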